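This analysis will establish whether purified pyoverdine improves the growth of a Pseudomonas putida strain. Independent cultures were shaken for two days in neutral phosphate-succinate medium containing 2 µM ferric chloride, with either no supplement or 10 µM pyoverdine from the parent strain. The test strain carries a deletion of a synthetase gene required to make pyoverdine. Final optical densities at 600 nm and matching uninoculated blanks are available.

The choice of iron salt can reverse a conclusion when the outcome is the cells' own pyoverdine synthesis. Ferric chloride can leave untreated producers strongly induced, so a supplement that delivers iron seems to suppress production. That question calls for fresh ferrous sulfate, added after the pyoverdine.

This strain cannot make pyoverdine, and the outcome is growth. There is no background synthesis to distort the comparison, and improved iron delivery is part of the effect of interest. We will therefore analyze the ferric chloride cultures as collected.

We will subtract the matching blank from each reading, correct for any dilution, and confirm that readings fell within the instrument's linear range. Each independent culture will count as one replicate, with repeat readings averaged. We will plot all values and report the supplemented mean minus the unsupplemented mean, with a 95% Welch confidence interval.

An interval wholly above zero will support improved growth in this medium. An interval spanning zero will leave the direction unresolved. No repeat with another iron salt is needed.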